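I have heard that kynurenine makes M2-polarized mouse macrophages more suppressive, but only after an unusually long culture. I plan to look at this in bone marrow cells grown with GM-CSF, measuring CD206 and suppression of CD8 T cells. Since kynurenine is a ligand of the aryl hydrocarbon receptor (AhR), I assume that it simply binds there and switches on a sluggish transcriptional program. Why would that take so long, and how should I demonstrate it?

A macrophage culture responds both to the compound you add and to whatever the cells make from it. These cells pass kynurenine through kynurenine 3-monooxygenase (KMO) and kynureninase, and on to quinolinate. Supplied directly, quinolinate raises CD206 and T-cell suppression by days 6–7. Equimolar kynurenine does little by then and gives a weaker version of both effects by days 9–10.

That late response requires metabolism. KMO inhibition blunts it, kynureninase deletion abolishes it, and added quinolinate works despite either block. Simple binding of kynurenine to AhR therefore cannot account for it. Which product does the work is less settled. Quinolinate is the best candidate, but the blocks also cut off intermediates such as 3-hydroxyanthranilate, which might share or even supply the activity.

The design follows from this sequence of events.

1. A precursor can trail its product, so run vehicle, 20 µM kynurenine and 20 µM quinolinate together, and read them at days 6–7 and days 9–10. Stopping at one week would miss most of kynurenine's effect.
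2. A surface marker does not establish function, so measure suppression as well as CD206, using five CD8 T cells per macrophage.
3. An effect of the unchanged molecule should persist when its conversion stops. Repeat all three treatments with the KMO inhibitor UPF648, or in kynureninase-knockout cells alongside wild type.
4. An ineffective block would mimic direct action, so confirm that quinolinate falls in the kynurenine-treated medium.
5. Sick cells would mimic a specific loss of response, so measure viability with CD206 at days 9–10.
6. Compare each treatment with its matching vehicle. If the block takes away kynurenine's activity and spares quinolinate's, the response depends on conversion.

Run this comparison first, and pursue direct action at AhR only for a response that survives the verified block.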